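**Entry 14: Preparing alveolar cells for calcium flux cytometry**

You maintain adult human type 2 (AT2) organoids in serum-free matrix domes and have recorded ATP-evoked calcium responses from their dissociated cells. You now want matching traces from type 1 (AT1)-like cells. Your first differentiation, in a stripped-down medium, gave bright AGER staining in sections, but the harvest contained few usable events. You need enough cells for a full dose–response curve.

**Likely cause:** Combining LATS inhibition with removal of Wnt activators and growth factors can leave adult organoids shrunken, vacuolated and hard to separate without damage. Bright staining does not predict live recovery.

**Remedy:** Put the supplements back, because AGER induction does not depend on removing them.

1. Grow fresh domes for about ten days.
2. Give seven days of complete expansion medium, including CHIR99021, plus a LATS inhibitor. Try 10 µM TRULI, and refeed every two to three days.
3. Digest in TrypLE at 37°C, triturating and looking every four minutes. Stop once singles predominate, allowing up to thirty minutes.
4. Add 10 mL of cold wash medium and pellet at 400 × g for five minutes.
5. Gate on AGER, since AT2 cells remain. The positive cells are mainly transitional.

**Verification:** Evidence for better health is qualitative, so count live AGER-positive singlets per dome and confirm that they respond to a calcium ionophore. If AGER appears in intact organoids but disappears after harvest, suspect digestion damage. Pilot any formulation using EGF instead of heregulin-1.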